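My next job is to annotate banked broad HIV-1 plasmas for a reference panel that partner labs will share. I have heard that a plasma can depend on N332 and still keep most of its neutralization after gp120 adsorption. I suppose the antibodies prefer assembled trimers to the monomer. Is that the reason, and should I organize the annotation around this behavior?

I should plan for it, because it does happen. Trimer preference is only a candidate explanation, though. The beads might instead capture the N332 antibodies while another specificity holds up the titer.

Either way, every plasma needs single and double N332-supersite knockouts beside matched wild types. Depletion isn't consistent across labs, so I'll compare it with the mutant results for our own bank. I'll write "N332-glycan dependent" wherever losing the glycans more than halves ID50 in at least four backgrounds, and give adsorption its own column.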